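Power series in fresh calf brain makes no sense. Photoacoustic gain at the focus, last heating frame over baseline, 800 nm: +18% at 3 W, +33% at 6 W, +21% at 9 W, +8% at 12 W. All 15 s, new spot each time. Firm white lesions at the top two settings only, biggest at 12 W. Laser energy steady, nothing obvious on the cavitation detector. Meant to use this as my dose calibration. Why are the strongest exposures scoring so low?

Most likely your top two exposures are coagulating the tissue, so the signal peaks early and is already falling by the last frame. Below roughly 50 °C, the signal rises with temperature through the Grüneisen parameter, which fits your nearly proportional 3 and 6 W results. Coagulated brain scatters much more light, hence the white lesions, so less may reach the focus, and its thermal response changes too. A bigger lesion can therefore score lower. Coagulation raises the signal in some setups, though, so confirm the direction in yours.

I'd check these in order, starting with the recordings you have:

1. Plot the whole time course. Coagulation should give an early rise that steepens with power, followed by a downturn while the sound is still on, earliest at 12 W. That turn is the probable lesion onset.

2. Look at frames after cooling, if you have them. The 3 and 6 W spots should return close to baseline. A lasting deficit at 9 and 12 W would show that tissue change is cancelling the thermal gain.

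3. Inspect the full difference images. Lesions can grow towards the transducer and tissue can shift, leaving a fixed region off target. A displaced peak calls for registration or a new region, whereas a dim core with a bright rim fits coagulation.

4. Look for abrupt jumps or flicker. Bubbles are less likely with a quiet detector, but boiling can be missed. A new bright echo on B-mode would support it, in which case reduce power.

For calibration, use the initial slope, perhaps over the first one or two seconds, and check that it scales with power. Convert it to heating rate using brain warmed in a bath to about 45 °C with a thermocouple. Don't extend that conversion past the bend in the trace.

For rough lesion size, average the traces in concentric shells shaped like the focus, 0.25 to 0.5 mm thick. Fit A(1 − exp(−t/τ)) to the heating frames and place the boundary in the outermost shell whose rise is clearly interrupted, starting with R² < 0.95 as the cutoff.

Next time, add 4.5 and 7.5 W, use at least three spots per setting, and record several minutes of cooling. Match starting temperature, depth and grey versus white matter. Calibrate damage separately against cut lesion diameter, and use a fine thermocouple beside the focus if you need thermal dose.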